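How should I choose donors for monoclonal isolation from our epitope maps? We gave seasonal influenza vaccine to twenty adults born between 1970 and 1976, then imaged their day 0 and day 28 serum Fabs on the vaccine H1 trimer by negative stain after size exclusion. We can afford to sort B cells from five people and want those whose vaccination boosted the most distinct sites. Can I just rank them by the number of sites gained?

Complete the maps before ranking, because you could discard the donors you want. People of that age carry memory of older H1 strains. The vaccine can activate those cells through multivalent binding, yet their Fabs may dissociate from its H1 during purification. The same Fabs can remain attached to a strain resembling the one that primed them.

Express an H1 trimer from 1977–1986 and another from around 1999. Complex both bleeds with each trimer in separate tubes, matching your original conditions and delay before staining. Mixed strains cannot be told apart in negative stain. Day 0 is essential, since antibodies to an old strain may have been there for decades.

For each donor, compare days within each antigen. Combine the sites that appeared or increased on any of the three, count each once, and rank on that total. Check sites found only on older strains by competition assays with paired sera.

Evidence for these misses is thin, and their frequency within H1 is unknown. Pilot several donors first, and extend whichever antigens add sites to all twenty.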